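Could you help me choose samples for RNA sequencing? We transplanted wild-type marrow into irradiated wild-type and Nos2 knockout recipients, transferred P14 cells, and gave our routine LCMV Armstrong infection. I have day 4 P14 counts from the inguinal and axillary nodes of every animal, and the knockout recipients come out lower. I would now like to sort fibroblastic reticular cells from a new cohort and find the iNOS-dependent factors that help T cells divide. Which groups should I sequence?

Most people would sequence stroma from both infected chimeras and search for growth factors. That assumes your low counts mean less division. Irradiated Nos2-deficient hosts can fail to trap lymphocytes in inflamed nodes, leaving fewer precursors to respond. This can reverse the apparent effect of iNOS, so you might be searching for help that does not exist. Intact knockouts swell normally and would give you no warning.

Run this before paying for libraries.

1. Set up your two chimeras plus unirradiated wild-type and knockout mice. Ideally, add knockout marrow into both hosts. Knockout-into-knockout animals tell you whether transplantation preserves the original phenotype.
2. Leave some animals uninfected in every group.
3. Collect nodes before effectors depart. Day 4 is a reasonable start for a pilot. Take blood and spleen a few days later, when differences may have moved there.
4. Keep the node set constant. Count all cells, non-P14 bystander lymphocytes and P14 cells, and note P14 frequency.
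5. Most importantly, calculate each group's swelling as its infected geometric mean cellularity divided by its uninfected geometric mean. Do likewise for bystanders. Fit log count against group, infection and their interaction, and inspect the interaction's confidence intervals. Ratios around one, with swollen controls, indicate failed trapping.
6. If trapping is comparable, set the P14 result beside that of the intact mice. Matching increases would point to suppression by radioresistant cells, including some leukocytes. Disagreement calls for caution, because transplantation can alter responses despite normal swelling.

Sequence the chimeras only if they pass both comparisons. If trapping fails, the stromal role remains open, and P14 percentages will not settle it. Consider conditional deletion in unirradiated mice, or coculture each stromal genotype with fixed numbers of T cells and dendritic cells, remembering that culture can inflate suppression.

Support for the trapping defect is limited and its mechanism is untested, so let this cohort tell you whether you have it.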